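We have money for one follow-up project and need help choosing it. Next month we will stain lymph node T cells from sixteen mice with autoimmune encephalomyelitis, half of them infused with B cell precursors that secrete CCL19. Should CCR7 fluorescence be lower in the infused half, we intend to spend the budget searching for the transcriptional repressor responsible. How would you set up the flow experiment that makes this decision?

Dimness alone can't justify that search. Extra CCL19 in inflamed mouse nodes covers CCR7, weakening antibody staining, and brief acid stripping largely erases the deficit. Findings differ from lab to lab, so test your own cells. Before staining, give half of each sample salted 0.2 M acetic acid, trying 15–60 seconds on ice initially, and neutralize. Handle the other half identically in neutral buffer. Expect only the acid to bring infused mice near controls. If so, report both stains as evidence of masking and fund a different project.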